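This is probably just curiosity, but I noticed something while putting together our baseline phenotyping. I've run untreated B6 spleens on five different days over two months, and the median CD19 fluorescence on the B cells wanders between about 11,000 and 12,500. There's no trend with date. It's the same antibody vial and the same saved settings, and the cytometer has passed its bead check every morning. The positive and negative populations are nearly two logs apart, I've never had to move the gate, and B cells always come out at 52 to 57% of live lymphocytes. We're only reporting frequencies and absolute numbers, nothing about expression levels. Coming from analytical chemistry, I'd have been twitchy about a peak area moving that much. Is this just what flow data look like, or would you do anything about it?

Yes, that's just what flow data look like, and I wouldn't change anything. Your range is about 6% either side of the middle, which is good for separate stains over two months. Small differences in cell number, pipetting, staining time and temperature all move the median, and the bead check only covers the instrument.

Unlike a peak area, the intensity here isn't your measurement. It only decides which side of the gate a cell falls on, and with nearly two logs of separation, a shift of about 0.06 log reclassifies virtually nothing. Your 52 to 57% is typical for B6 spleen, so report the frequencies and counts as planned.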